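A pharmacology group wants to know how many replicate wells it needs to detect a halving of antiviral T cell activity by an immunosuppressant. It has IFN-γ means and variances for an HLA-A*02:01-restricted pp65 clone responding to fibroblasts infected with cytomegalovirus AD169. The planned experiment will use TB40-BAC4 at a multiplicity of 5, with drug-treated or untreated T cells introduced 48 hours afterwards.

Most people would trim the AD169 mean and calculate power from that. To see why this can fail, write each reading as background B plus a presentation-dependent signal S.

Presentation reflects antigen supply opposed by evasion. AD169 supplies so much pp65 that peptide probably reaches the surface before evasion begins. With a smaller supply, TB40-BAC4's US11 can apparently push S to about zero by 48 hours, despite IFN-γ pretreatment and no US2, US3 or US6.

Uninfected targets estimate B, while peptide-loaded targets give B + P, where P is the peptide response. Hence S/P = (infected − uninfected) / (peptide-loaded − uninfected).

Halving activity changes the reading by S/2. With standard deviation σ, 80% power at two-sided 5% significance requires roughly 16σ²/(S/2)² wells per group. As S approaches zero, no practical number suffices.

Therefore measure S and σ first in undiluted, drug-free supernatants, including AD169 controls and confirming infection by IE-1 staining. The mechanism is inferred and laboratories report differing outcomes; engineered T cells present throughout infection can respond. Vary timing, dose and effectors separately, then size the experiment around a demonstrated signal.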